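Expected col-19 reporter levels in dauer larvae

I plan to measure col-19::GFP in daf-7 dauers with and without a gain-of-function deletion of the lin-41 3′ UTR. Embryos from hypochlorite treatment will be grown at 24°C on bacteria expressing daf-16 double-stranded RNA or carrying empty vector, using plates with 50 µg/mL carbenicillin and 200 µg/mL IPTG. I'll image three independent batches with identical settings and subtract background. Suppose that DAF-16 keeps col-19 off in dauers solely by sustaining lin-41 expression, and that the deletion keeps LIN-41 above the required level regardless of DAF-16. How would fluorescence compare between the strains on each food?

I picture an embryo coming out of hypochlorite and hatching onto the lawn. It feeds through L1 and the extended predauer stage, then seals its mouth and stops eating. My first concern is that it takes in no more double-stranded RNA from then on. But it has already had well over a day of exposure, the IPTG is an ordinary inducing dose of about 0.8 mM, and silencing is amplified and persistent in worms. The hypodermis responds well to feeding RNAi, so DAF-16 should be low as the animal enters dauer. GFP is stable enough to remain through picking and imaging.

Next I wonder whether the larva still becomes a dauer as it loses DAF-16. At 24°C, the daf-7 defect drives arrest largely through DAF-3 and DAF-5, so I expect it to arrest, although some dauer features may be incomplete. An animal that escaped and reached adulthood could turn green for the ordinary reason, but its size, gonad and vulva would give it away. Choosing larvae by dauer morphology at the same age keeps that from affecting the comparison.

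Inside a hypodermal cell with the normal 3′ UTR, losing DAF-16 lets LIN-41 fall, which releases the adult programme and turns on col-19. In the deletion strain, the cell loses DAF-16 just the same, but by the stated assumptions LIN-41 stays above the required level and there is no second route to the reporter.

On empty vector, I therefore expect both strains to be near background, with little or no difference, because extra LIN-41 cannot further silence a promoter that is already off. On daf-16 RNAi, I expect the normal lin-41 strain to show clearly raised hypodermal fluorescence, with some variation between animals, while the deletion strain stays at about its empty-vector level.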